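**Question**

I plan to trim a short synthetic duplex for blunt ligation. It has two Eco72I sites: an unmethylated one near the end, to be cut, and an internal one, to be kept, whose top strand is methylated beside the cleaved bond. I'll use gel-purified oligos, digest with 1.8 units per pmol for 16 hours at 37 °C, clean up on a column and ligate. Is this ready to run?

**Best answer**

You are counting an inhibited reaction as zero without having measured it. Inhibition usually leaves a remainder, and the harder you drive the system, the more that remainder shows. Bacterial T7 promoters, for example, keep expressing under saturating repressor, and leak more as polymerase increases.

Your methyl group is the repressor, and overnight exposure to enzyme supplies the drive. You risk splitting much of the insert and then blaming the ligase.

One methyl group only partly protects against Eco72I, even beside the cleaved bond. At your dose and time, short hemimethylated duplexes are roughly half cut, and switching the methyl to the other strand won't cure that. Your two-site substrate may give a different fraction.

Order the internal site methylated on both strands, which gives almost complete resistance. Then pilot the digest beside an unmethylated version, tracking units per site. Scale up once the control is completely cut at both sites and your insert loses only its end.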